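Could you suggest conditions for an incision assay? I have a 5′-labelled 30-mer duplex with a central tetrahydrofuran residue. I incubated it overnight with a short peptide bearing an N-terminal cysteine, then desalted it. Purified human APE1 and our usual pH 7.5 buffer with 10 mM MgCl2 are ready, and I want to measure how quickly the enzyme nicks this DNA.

Use your usual buffer. APE1 needs low magnesium and pH 6.8 when a peptide has joined the abasic sugar as a thiazolidine, which it barely cuts in standard conditions. Forming that adduct requires the sugar's aldehyde. Your lesion is tetrahydrofuran, which has none, so the peptide incubation left it unmodified.

Start with 0.1 nM APE1 at 30°C and sample over ten minutes, alongside a tube without enzyme. Separate substrate from product by 20% urea-PAGE and plot the fraction cut against time. If the earliest sample is already fully cut, dilute the enzyme.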